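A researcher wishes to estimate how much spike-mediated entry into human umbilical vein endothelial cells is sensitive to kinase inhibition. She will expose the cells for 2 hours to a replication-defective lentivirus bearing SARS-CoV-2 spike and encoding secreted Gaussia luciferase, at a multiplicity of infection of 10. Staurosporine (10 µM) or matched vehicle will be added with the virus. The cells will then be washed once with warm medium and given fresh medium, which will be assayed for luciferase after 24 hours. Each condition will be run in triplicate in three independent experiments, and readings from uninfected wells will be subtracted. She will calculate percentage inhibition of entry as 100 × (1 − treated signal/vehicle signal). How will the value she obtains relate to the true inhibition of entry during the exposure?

Let's follow the signal. After entry, a cell must reverse-transcribe the vector, express it and secrete luciferase, so our formula assumes that treated cells stay as capable as controls for 24 hours.

Could toxicity break that assumption? Losing half the cells' output would mimic 50% inhibition, and we should expect much worse. Staurosporine triggers endothelial apoptosis at well below 1 µM, so two hours at 10 µM should commit most cells to detachment and death. Washing will not reverse that.

We also have luciferase in the inoculum, because producer cells secrete it alongside the virus. Unless the stock is purified, one wash could leave enough to rival the weak expression expected from these poorly permissive cells. Uninfected wells cannot correct for this, and it would pull apparent inhibition downwards.

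Her value will most likely overstate entry inhibition, approaching 100% with a clean stock even if entry is untouched. With heavy carryover, it would instead largely reflect residual enzyme. We should use a non-toxic dose or a selective inhibitor, measure viability at 24 hours, wash thoroughly and sample the medium immediately afterwards. Adding drug only after the virus is removed, and testing a VSV-G pseudotype, would expose effects unrelated to spike-mediated entry.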